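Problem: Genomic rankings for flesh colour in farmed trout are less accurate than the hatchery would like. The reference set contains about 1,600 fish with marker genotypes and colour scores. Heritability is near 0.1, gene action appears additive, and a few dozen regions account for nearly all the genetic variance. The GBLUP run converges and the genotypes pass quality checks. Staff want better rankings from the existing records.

Remedy: Test a tuned random forest. GBLUP's equal marker variances waste the sparsity that trees can exploit. With around 50 QTL, forests can win on additive traits, and few records and low heritability strengthen their case. The lead fades as QTL multiply, possibly by 100. These thresholds rest on one livestock simulation design, so check them by simulating from your trout genotypes. Tune on one replicate, run both models on about 20 others, and compare correlations with true values in a later generation. Switch only if the paired gain clearly exceeds its standard error.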